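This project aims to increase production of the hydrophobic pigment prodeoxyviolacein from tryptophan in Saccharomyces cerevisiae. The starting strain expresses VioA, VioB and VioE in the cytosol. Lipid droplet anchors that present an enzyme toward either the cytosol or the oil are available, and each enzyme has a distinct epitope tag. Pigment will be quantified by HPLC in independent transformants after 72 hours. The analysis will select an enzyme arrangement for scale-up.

Single fusions will be evaluated first. Anchored proteins appear to compete for droplet surface, so relocating the whole pathway could conceal a better design and confound crowding with enzyme damage.

The parent will be compared with inward-facing VioE, cytosol-facing VioE and cytosol-facing VioA. VioE takes priority because its substrate is expected to favor oil most. VioA will not face inward because it needs soluble tryptophan, and VioB will remain free. Microscopy will verify localization, and proteinase K protection will assess orientation.

Only fusions that raise titer individually will be combined. The primary endpoint will be the combination's titer divided by that of the best single fusion, regrown in the same batch. A combination will advance only if the 95% confidence interval for this ratio lies above one. Improvement over the parent will be reported as a secondary endpoint.

Reduced protein abundance on blots after co-anchoring will be read as suggesting competition, particularly if oleic acid partly restores titer. Because evidence is sparse and laboratories disagree about the penalty, all comparisons will be two-sided.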